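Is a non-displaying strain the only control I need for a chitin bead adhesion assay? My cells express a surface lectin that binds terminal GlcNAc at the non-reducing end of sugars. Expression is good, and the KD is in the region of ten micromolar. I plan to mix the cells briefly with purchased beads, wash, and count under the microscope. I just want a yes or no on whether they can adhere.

Most people wash the beads and compare the two strains, but with your lectin a "no" from that experiment could be false. Although chitin is made of GlcNAc, only one residue per chain is a non-reducing end, and it may be hidden inside the material. Micromolar binders hold cells by making several contacts together, which requires several exposed ends close to one another. Calculating total ends will not tell you whether you have that.

Split your beads into two lots. Leave one untreated, and partially digest the other with a chitinase mixture containing endo activity, which makes ends by cutting within chains. Take several time points and wash each thoroughly, because the soluble fragments are competitors. Then put both strains on both lots, favoring the earliest time point that gives a clear contrast on undamaged beads.

The difference can be close to all or nothing, with only displaying cells on digested beads attaching well. Evidence beyond a single lectin and bead source is lacking, so let those four combinations tell you whether it applies to yours.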